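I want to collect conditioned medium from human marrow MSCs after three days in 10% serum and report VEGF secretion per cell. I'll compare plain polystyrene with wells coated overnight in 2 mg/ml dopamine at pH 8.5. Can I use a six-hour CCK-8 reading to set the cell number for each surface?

**Best answer:** That would probably understate secretion per cell on the coating. Heavy polydopamine alone tightens attachment but slows division, so CCK-8 starts higher than on plain plastic and ends lower at 24–72 hours. Your denominator would be too large. Labs disagree on this effect, so measure signal and DNA-based cell number on both surfaces at 6, 24 and 72 hours. If you need good growth, default to light coating or added collagen. Then collect into fresh medium over a short final window, and divide the VEGF released by the cell count at collection.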